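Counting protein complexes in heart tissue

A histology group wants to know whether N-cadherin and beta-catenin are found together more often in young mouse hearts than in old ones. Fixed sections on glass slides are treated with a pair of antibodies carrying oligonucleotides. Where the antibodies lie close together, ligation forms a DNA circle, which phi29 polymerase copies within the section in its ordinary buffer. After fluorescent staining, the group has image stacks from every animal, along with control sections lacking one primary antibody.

These images can be analyzed by conventional spot counting. Choose one intensity threshold and size range with the help of the controls, and apply them to every stack. Divide each count by the tissue area examined, keeping stack depth constant. Average the fields from each mouse, and compare the age groups with animals as the replicates.

There is a related assay in which ordinary buffer undermines such counts. When circles are amplified while tethered to streptavidin-coated glass, their products spread into faint patches with several peaks, so that some are overlooked and others are counted twice. Including 15% PEG 4000 during amplification corrects this. The heart products, however, grew inside fixed tissue, away from any such surface, and there is no reason to repeat the staining with a different mix.

PEG is not known to help proximity ligation in tissue, although the evidence is preliminary. Anyone in doubt can process adjacent sections with and without it. Report the result as a relative proximity signal, since antibody binding and ligation do not register every complex.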